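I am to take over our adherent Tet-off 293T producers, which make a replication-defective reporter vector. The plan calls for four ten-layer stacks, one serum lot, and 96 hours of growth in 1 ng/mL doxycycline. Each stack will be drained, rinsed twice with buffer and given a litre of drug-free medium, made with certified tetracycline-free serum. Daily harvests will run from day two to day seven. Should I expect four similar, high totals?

The obvious worry is that tetracyclines in the serum will keep the cells repressed, but our lot is certified free of them.

I am less easy about sending liquid repeatedly across a loosely held layer that must then work for a week. Attachment that is adequate in a still vessel can give way under force, and later measurements then come from a different surface than the one I think I have. Something similar troubles assays that score digestion as holes in fluorescent gelatin. Some cancer cells tear the coating, probably by pulling on it, and the tears get counted as digestion.

My fragile coating is the cells themselves, and the force comes from buffer sloshing over them, a little differently in each stack. So I should expect lower and more scattered totals than these cells could give, even if the early harvests look strong, and I might wrongly blame the producer pool. Loosened cells are the probable reason, though perhaps not the whole of it.

At this dose, medium changes alone are known to be enough for induction. If 20 mL stays behind, a litre of fresh medium brings the drug to about 0.02 ng/mL, ignoring what the cells hold. I will therefore drop both rinses, drain gently, and at once add warm, doxycycline-free medium slowly. I will discard and replace it at 24 hours, then harvest daily from 48 hours, recording titer and detached cells each time.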